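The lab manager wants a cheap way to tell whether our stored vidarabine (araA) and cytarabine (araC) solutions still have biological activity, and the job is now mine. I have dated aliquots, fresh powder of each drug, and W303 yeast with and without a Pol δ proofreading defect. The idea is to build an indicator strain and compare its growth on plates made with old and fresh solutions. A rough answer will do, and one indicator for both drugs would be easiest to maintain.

My indicator has to activate both compounds, or good stock will look dead. It is tempting to copy labelling strains and install a transporter with one kinase. But on suitable medium these drugs already get in, and what yeast lacks is an efficient first phosphorylation. Deoxycytidine kinase alone could leave araA underactivated, and the native adenosine kinase won't rescue that.

1. I'll give both strains human adenosine kinase (ADK) for araA and human deoxycytidine kinase (DCK) for araC. They can share a construct at LEU2, with ADK flanked by the TEF1 promoter and CYC1 terminator and DCK by the ADH1 promoter and terminator.
2. I'll correct any ade2 and ura3 defects and pour defined plates without thiamine, adenine, uracil or leucine. YPD would be convenient, but I can't count on uptake there.
3. Using fresh drug, I'll titrate the engineered mutant, the engineered parent and a kinase-free control, spotting threefold dilutions and reading them over five days. Around 10–20 μM is only a starting guess, since it comes from strains additionally carrying hENT1 and thymidine kinase. The working dose should inhibit the mutant while sparing the parent.
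4. I'll confirm similar levels of both kinases by blotting, so that expression doesn't explain the difference between strains. Gemcitabine should inhibit the two about equally, which checks specificity.
5. I'll test old and fresh solutions side by side at several nominal concentrations around the working dose. If an old aliquot needs consistently more to give the same inhibition, it has probably lost activity.

I don't know how small a loss this can detect, so I'll include deliberately diluted fresh drug to find out. If even fresh drug works poorly with both kinases present, I'll add hENT1. Other analogues in the freezer would need their own validation, because native uptake may not cover them.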